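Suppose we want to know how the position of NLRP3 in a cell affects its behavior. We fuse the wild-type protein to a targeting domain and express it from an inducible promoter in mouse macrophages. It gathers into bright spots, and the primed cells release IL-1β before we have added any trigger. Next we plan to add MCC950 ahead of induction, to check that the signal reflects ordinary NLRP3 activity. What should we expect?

Expect little inhibition, despite the intact binding site. MCC950 holds the NACHT domain closed, and forced clustering probably loosens that conformation, so even dosing before expression can fail. A flat curve therefore does not show that NACHT is bypassed. Titrate CY-09 and oridonin alongside it, and confirm that your MCC950 blocks nigericin-stimulated wild-type NLRP3. If the other drugs work and a Walker A mutation silences the fusion, it still signals through NACHT. The loosening is inferred from a few engineered mouse constructs, so test your own.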